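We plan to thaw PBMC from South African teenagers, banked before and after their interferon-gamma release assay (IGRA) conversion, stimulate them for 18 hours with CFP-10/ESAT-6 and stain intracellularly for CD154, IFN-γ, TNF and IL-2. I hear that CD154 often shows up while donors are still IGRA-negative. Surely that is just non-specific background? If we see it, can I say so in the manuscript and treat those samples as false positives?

No, that would claim more than is established. You should certainly expect the pattern. With your protocol and population, over half of future converters have a CD154 signal after background subtraction while their IGRA is negative, and conversion brings no significant increase. IFN-γ, TNF and IL-2 start at or near zero, and each climbs significantly.

Background is a plausible reason, but so are real antigen-specific cells that make little of those cytokines. A negative IGRA can't decide between the two, because it measures IFN-γ itself. Fortunately, you can build an analysis that needs neither explanation.

1. Make your main readout the CD4 cells positive for at least one of the three cytokines.
2. Give each sample's positive and total CD4 counts, stimulated and unstimulated, to MIMOSA, a Bayesian mixture model. Declare a response when the false discovery rate is 0.01 or less and the stimulated frequency is at least triple the unstimulated one.
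3. Allow for missing about a third of recent converters, and about a tenth of any persistently IGRA-positive donors you include.
4. Stay with CFP-10/ESAT-6. *M. tuberculosis* lysate shares antigens with BCG and environmental mycobacteria, and most BCG-vaccinated teenagers like yours pass the cytokine rule with it before converting.
5. Test CD154 in your own hands, since labs get different results with it. Score it and the cytokines in local IGRA-negative and IGRA-positive donors, once by plain subtraction and once by the rule in step 2. If CD154 distinguishes the groups, you can use it with that protocol and that scoring.

Unless it passes, classify nobody as sensitised from CD154 by itself. Call your responders on cytokines, give the remaining signals their own table, and describe them in the manuscript as "CD154-only responses of unconfirmed specificity".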